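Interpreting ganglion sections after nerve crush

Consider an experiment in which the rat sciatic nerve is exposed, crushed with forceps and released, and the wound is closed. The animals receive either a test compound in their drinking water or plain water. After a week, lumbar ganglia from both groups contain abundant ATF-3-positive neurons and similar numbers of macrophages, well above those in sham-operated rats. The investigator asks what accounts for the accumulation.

Such counts arise because injured neurons switch on ATF-3 and release signals that attract macrophages. Where a buffer-soaked collagen sponge lies nearby, it can recruit additional macrophages without apparent contact or additional ATF-3, and a sponge-free operated group is then needed before injury is blamed. In this example, the compound was drunk and no carrier was implanted, so the ordinary interpretation holds. Subtract sham counts per area from those of crushed, plain-water animals to estimate the injury effect, then compare the two crushed groups. The crush explains the accumulation, and the compound has no detectable effect.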